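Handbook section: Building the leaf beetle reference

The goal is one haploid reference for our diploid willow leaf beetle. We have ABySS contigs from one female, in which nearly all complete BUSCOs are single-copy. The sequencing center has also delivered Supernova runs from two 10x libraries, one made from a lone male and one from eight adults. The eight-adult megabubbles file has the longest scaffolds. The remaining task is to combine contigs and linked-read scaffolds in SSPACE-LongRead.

1. Build the guide from the lone male, using `supernova mkoutput` with `--style=pseudohap2`, and take only one of the two outputs. This choice matters most. Megabubbles writes out both haplotypes, pooling probably compounds that, and the scaffolder can install alleles as separate loci. With the eight-adult guide, expect many or most complete BUSCOs to be falsely duplicated, however clean the contigs are.
2. Test the chosen file, because pseudo-haplotypes can retain extra allelic copies called haplotigs. Run BUSCO, map the male's reads to find half-depth regions, and compare its length, omitting scaffolds under 250 bp, with his k-mer estimate. Remember that a male's X is normally at half depth.
3. If the evidence points to haplotigs, run Purge Haplotigs and repeat those tests. Keep duplicates supported by read depth, since they may be real.
4. Scaffold, then compare length and BUSCO duplication with both inputs. The size of this effect is known from little beyond one species and pipeline, so measure what your own run adds.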